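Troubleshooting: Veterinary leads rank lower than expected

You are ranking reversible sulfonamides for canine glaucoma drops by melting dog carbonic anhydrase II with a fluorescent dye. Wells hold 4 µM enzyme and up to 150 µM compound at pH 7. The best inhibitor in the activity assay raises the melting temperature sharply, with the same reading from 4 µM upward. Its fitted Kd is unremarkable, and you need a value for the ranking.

Fitting that plateau understates affinity, because the equilibrium model expects continued stabilization. Slow dissociation may be responsible. Measure active enzyme carefully, then force the ligand-depletion model through the ligand-free melting temperature and the first saturated point, leaving higher doses unfitted.

This remedy has limited validation, so repeat at pH 5, where binding weakens, using that condition's unfolding parameters. Divide each Kd by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)), using the sulfonamide and zinc-bound water pKa values, respectively. Unless these intrinsic constants agree within about twofold, mark the estimate unconfirmed.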